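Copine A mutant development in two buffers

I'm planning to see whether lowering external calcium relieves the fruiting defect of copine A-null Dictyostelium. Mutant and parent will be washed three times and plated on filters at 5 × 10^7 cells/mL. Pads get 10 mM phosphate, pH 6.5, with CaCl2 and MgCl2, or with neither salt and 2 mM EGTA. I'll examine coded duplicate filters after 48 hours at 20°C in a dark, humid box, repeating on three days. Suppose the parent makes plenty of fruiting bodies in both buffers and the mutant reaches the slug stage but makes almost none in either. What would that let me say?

You could say that lowering external calcium with 2 mM EGTA does not relieve the fruiting defect under these conditions. The mutant aggregates and forms slugs, but largely fails to culminate by 48 hours whether calcium is supplied or chelated.

The treatment is a real reduction. After three washes and with no calcium added, 2 mM EGTA should greatly exceed what the cells carry over or release, and even at pH 6.5 it should hold free calcium to roughly micromolar levels or below. Normal development takes about 24 hours, so 48 allows for a substantial delay. Coded filters on three separate days are ample for a contrast between plenty of fruiting bodies and almost none.

Could EGTA be doing something besides binding calcium? That would matter more if it had changed the outcome and you needed to explain why. Here it would have to cancel a real rescue, leaving the mutant stuck at the same stage as before, while letting the parent fruit freely. That is an unlikely coincidence, especially for a charged chelator that barely enters cells. The parent's success also shows that the EGTA buffer supports culmination despite having no added magnesium.

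You can therefore report that copine A-null cells have a culmination defect that persists in low-calcium buffer, giving the fruiting body counts for each strain, buffer and day.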